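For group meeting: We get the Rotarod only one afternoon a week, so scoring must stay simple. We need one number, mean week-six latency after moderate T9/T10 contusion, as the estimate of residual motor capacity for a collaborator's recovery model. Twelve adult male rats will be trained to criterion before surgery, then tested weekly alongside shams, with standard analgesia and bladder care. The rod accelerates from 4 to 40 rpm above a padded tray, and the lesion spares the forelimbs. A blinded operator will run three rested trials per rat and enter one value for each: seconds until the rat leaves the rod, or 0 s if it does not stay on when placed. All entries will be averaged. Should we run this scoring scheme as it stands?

I need this mean to reflect what the rats can physically do, so I'll check what else could set the time. Pretraining covers unfamiliarity, rest covers fatigue, and blinding covers operator bias. Pain and bladder distension are being managed. A zero from a rat that cannot support itself is a real result, and dropping it would inflate the mean.

But does leaving the rod always mean failing? By week six, each rat will have had many chances to learn that getting off ends the trial with a soft landing. A capable rat could jump early, or step off at placement and receive the same zero as a paralysed one. Training before surgery doesn't prevent that later learning. Shams won't correct it either, since the task is harder for injured rats and their incentive to quit may be greater. If a rat capable of 90 seconds steps straight off once in three trials, it scores 60.

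The spared forelimbs allow the opposite error, because a rat might hang on without stepping while the clock runs. That is harder for a heavy adult male than for a mouse, but a clear stopping rule handles it. I can't assume the two errors cancel.

Neither is certain to occur, but with only seconds recorded I could never tell afterwards, and the collaborator will read the absolute value as capacity. The operator is already watching, so fixing this takes no extra rod time.

I would change the scoring in two ways before running it. First, mark each trial as a fall, an inability to stand, or a deliberate exit, using criteria fixed beforehand. Keep true inability as zero, and exclude deliberate exits while reporting their count and any rat left unscored. Second, count the onset of passive clinging as a fall. Then average valid trials within each rat, and average across rats.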